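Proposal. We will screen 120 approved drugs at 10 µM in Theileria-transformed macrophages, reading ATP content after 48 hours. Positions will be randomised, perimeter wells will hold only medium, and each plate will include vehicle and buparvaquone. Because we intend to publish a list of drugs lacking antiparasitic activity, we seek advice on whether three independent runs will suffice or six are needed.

Review. Edge effects would be the usual objection, but your layout deals with them. Before choosing a number, notice that your signal sits one consequence away from your claim. An effect that doesn't produce that consequence stays invisible however often it is measured. Microbiologists meet this when a protein makes packed bacteria cohere but fails a settling test, which additionally needs free cells to collide and sink in clumps.

Your ATP comes overwhelmingly from macrophages, so parasite loss registers only if they suffer too. Six runs could merely put narrower error bars on a false negative.

These hosts can keep proliferating for days after losing about as much parasite as buparvaquone removes. The evidence comes from one chemical series, but that is enough to undermine your list. Budget for three runs with imaging of every drug, using DAPI and a parasite nuclear marker to count nuclei per cell in at least 50 cells per condition. Any negative supported by ATP alone should read "no effect on host growth; antiparasitic activity not determined."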